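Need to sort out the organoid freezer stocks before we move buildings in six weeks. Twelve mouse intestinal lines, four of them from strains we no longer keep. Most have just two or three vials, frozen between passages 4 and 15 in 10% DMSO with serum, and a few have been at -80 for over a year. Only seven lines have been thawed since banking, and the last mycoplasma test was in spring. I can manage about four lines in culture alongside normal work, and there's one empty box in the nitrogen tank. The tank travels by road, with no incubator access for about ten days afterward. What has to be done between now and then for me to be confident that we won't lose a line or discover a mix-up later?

Aim for a tested backup of every line stored elsewhere.

1. This week, arrange outside nitrogen storage, inventory everything and move the -80 vials into nitrogen.
2. Thaw four lines at a time in overlapping slots of 10 to 12 days, starting with the irreplaceable four, then any remaining untested or -80 stocks. Use Y-27632 and always keep one original vial.
3. Handle lines separately, testing each for mycoplasma and genotyping it. Lines sharing alleles need SNP or strain-marker profiling.
4. Freeze five or six vials each (72 fit an 81-place box) and test-thaw one. If time runs short, skip rebanking replaceable lines that have thawed well.
5. Finish by week five, rederiving failures where mice exist.
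6. Send backups separately by dry shipper, and name someone to check nitrogen levels before and after transport.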